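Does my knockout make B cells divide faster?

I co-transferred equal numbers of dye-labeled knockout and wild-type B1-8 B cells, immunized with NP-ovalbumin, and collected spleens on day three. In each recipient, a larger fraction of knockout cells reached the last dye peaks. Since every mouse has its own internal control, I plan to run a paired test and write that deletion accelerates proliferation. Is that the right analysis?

Your internal control draws on the same limited T cell help as the knockout, so it may have slowed down. That could explain most of the gap, even after subtracting a control gap.

Run knockout:reference and wild-type-littermate:reference transfers together, matching the wild-type reference preparation, allotypes, ratio, dose and immunization. Score each population's highly divided fraction. Compare knockout with littermate cells, then reference with reference, using confidence intervals across mice. These comparisons show which side moved. Until then, report only that knockout cells out-divide their wild-type competitors.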